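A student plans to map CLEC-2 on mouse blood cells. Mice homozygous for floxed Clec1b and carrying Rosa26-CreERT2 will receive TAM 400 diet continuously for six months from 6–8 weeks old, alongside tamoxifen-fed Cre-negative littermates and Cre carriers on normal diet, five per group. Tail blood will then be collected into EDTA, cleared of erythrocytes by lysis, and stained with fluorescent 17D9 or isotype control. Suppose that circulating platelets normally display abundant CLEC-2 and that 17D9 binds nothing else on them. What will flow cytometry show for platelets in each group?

Platelets have no nucleus, so I need deletion to happen in megakaryocytes or their precursors. Rosa26-CreERT2 is expressed throughout that lineage, including stem cells. Mouse platelets last only about four or five days, so none made before induction will remain after six months.

If the result misled me while every control looked fine, I would first suspect incomplete recombination. Neither the control groups nor the isotype shows whether both alleles were deleted in the marrow, and stem cells that escaped could keep supplying positive platelets. To overturn the result, though, they would have to resist deletion through months of continuous tamoxifen, as would their descendants. Early reluctance to eat the diet could matter in a short course, but here I would expect a small positive tail at most.

I would next suspect the platelet gate. Erythrocyte lysis leaves small debris that could pass for CLEC-2-negative platelets, especially if prolonged CLEC-2 loss lowered platelet counts. However, platelets are plentiful, and debris abundant enough to dominate would also appear as a negative population in the controls. A CD41 co-stain would settle their identity.

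Finally, I wonder about tamoxifen-independent Cre activity accumulating with age. Abolishing staining requires loss of both alleles, and background recombination is unlikely to achieve that in much of the marrow. The Cre carriers on normal diet would also reveal it directly.

I therefore expect platelets from tamoxifen-fed Cre carriers to show 17D9 fluorescence at or close to the isotype level. Platelets from tamoxifen-fed Cre-negative littermates and from Cre carriers on normal diet should both be strongly positive, at similar intensities. Since 17D9 binds nothing else on platelets, that difference can be read as loss of CLEC-2.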